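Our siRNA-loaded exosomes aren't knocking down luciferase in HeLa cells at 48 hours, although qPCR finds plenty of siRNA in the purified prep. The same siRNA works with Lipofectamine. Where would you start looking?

I'd first check whether the siRNA is actually inside the exosomes. qPCR also counts surface-bound and aggregated RNA, and both can survive purification. Electroporation, if you used it, is particularly good at making precipitates that look like loading.

Compare untreated prep, nuclease alone, and nuclease plus 1% Triton X-100. Use Benzonase with 2 mM magnesium for 30 minutes at 37 °C, confirming that it destroys your free siRNA, since modified duplexes can resist digestion. Also take siRNA without exosomes through the whole loading and purification. Encapsulated RNA should disappear only with detergent, and the mock should be nearly empty. If it isn't, add 1 mM EDTA during any electroporation and purify by size exclusion, because pelleting collects aggregates.

Next comes dose, since plenty by qPCR can still be very little per well. Convert the protected siRNA to a concentration using a standard curve carried through extraction, and compare it with a Lipofectamine titration from 0.01 to 10 nM. If you're near the bottom of that curve, you need better loading or more material, as exosomes will probably require considerably more siRNA than lipid does.

If the dose is adequate, suspect uptake or, more likely, endosomal escape. Transfect RNA extracted from the nuclease-treated prep alongside a matched amount of fresh siRNA. Knockdown shows that the cargo is active and delivery is failing, while failure of only the extract suggests damage during loading. Then image fluorescent siRNA delivered by your exosomes. Little signal means poor uptake, so try four hours in a small volume of serum-free medium. Puncta suggest endosomal trapping, and rescue by 25 to 50 µM chloroquine for a few hours would support that. Include scrambled siRNA and normalise to viability, because toxicity also lowers luciferase.

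Your 48-hour readout is reasonable. If loading stays poor, switch to cholesterol-conjugated siRNA, incubated with exosomes for an hour at 37 °C, with a conjugate-only control. If escape is the barrier, try VSV-G on the vesicles.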